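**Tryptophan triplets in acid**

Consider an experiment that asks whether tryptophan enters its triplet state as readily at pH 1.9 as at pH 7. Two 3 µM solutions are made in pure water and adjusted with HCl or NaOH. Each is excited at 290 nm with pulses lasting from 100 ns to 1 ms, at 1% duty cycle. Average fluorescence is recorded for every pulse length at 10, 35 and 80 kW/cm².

Each point on such a curve averages all the brightness changes occurring within a pulse. Triplet accumulation lowers the signal over 1–3 µs. In unbuffered acid, light also appears to convert weakly emitting cations into brighter zwitterions, raising it over 0.5–10 µs. A straightforward fit can therefore suggest, wrongly, that acid abolishes the triplet.

Both solutions should instead contain 40 mM HEPES, or 0.477 g per 50 mL, with the pH set before final dilution. Although pH 1.9 lies far below its customary range, HEPES cuts the proton exchange time to roughly 30 ns, and the rise becomes insignificant. A 0–40 mM series at 80 kW/cm² should confirm that the shape reaches a limit.

The new curves, including a deoxygenated set, are fitted globally with triplet, radical and slower dark states. Below saturation, dividing the triplet build-up rate by the excitation rate and the fluorescence lifetime gives the intersystem crossing rate. Each pH requires its own lifetime, because using 3 ns in acid lowers the answer by as much as threefold.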